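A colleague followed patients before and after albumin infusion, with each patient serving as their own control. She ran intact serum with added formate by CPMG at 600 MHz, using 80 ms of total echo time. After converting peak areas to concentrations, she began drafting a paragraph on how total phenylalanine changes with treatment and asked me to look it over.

Comparing paired areas assumes a constant visible fraction, but added albumin can bind and hide more phenylalanine, mimicking a fall. Fast-exchange binding broadens the peak in step with that loss, so she should correct every spectrum before pairing. From phenylalanine's half-height linewidth, she should subtract its width in a matched protein-free standard, then subtract formate's sample-minus-standard width to remove shimming differences. Multiplying each concentration by about 1 + 0.567 × the remaining Hz estimates the total. That slope is empirical, so a few methanol-extracted aliquots should serve as a check.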